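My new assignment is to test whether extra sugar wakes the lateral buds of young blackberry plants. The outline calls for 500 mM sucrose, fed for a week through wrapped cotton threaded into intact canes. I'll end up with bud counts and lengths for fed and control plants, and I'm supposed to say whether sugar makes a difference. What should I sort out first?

Evaporation crystallizes sugar this strong on protected wicks in 'Radrazz' roses, though any loss of delivery is unproven. Blackberry needs its own check. I'll run a few wicks for the week beside 200 mM controls, then inspect their full length.

If they're clean, I'll keep them. If there are crystals, I'll trim a leaf to its two basal leaflets and immediately submerge the cut central stalk in the solution. Either way, I'll supply 3% of the sucrose as ¹³C-sucrose and require stem enrichment above same-route water controls before believing a negative.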